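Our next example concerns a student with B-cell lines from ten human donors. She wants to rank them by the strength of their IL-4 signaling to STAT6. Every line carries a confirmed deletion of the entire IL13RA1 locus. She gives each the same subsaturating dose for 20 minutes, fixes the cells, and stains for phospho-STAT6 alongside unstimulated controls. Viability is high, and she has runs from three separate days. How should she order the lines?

You may remember that an early phosphorylation signal sometimes overrates a donor. That happens when cells make a truncated version of IL-13Rα1, which still gets STAT6 phosphorylated while holding back the genes downstream. Its abundance differs from person to person. So when we want a functional ranking of ordinary donor B cells, we use next-day CD23 above a parallel untreated culture, and phosphorylation takes second place.

Now look at what she has in her flasks. The whole locus is gone, so these cells can make neither form of that chain. Their IL-4 signal travels through IL-4Rα paired with the common gamma chain. The truncated receptor cannot be distorting her comparison, and signaling as far as STAT6 is exactly what she asked about.

She should go ahead in the usual way. For each line, she takes the median pSTAT6 fluorescence with IL-4 and subtracts the unstimulated median. She averages over the three days, ranks those values, and shows the spread so that we can recognize near ties. She needs no overnight culture.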